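## Wash vesicle extracts before loading

Bacterial outer membrane vesicles solubilised in 1% dodecyl maltoside (DDM) smear when loaded directly on blue native gels. Expect most proteins to be unresolved. Partners are recognised by aligned spots in the denaturing second dimension, so you can miss even an abundant complex.

Dilute the extract in buffer containing 0.5% DDM and reconcentrate it on a 100 kDa ultrafilter. One wash improves resolution considerably.

Removal of excess lipid is one possible reason. Washing could instead help by changing the detergent-to-dye ratio or removing salts and small proteins.

## How to wash

The dilution, speed and dye amount are starting points.

1. Dilute the cold extract about tenfold in native sample buffer containing 0.5% DDM, adding 1.8 ml to 200 µl.
2. Concentrate to the original volume on a 100 kDa ultrafilter, spinning cold at about 3,000 × g.
3. Remeasure the protein and check the filtrate for your target.
4. Just before loading, add 0.5 µl of 5% Coomassie G-250 per 20 µl.

Adding a second wash in 0.1% DDM also works, but is not shown to be better. Watch for subcomplexes that could reflect dissociation.

## If smearing persists

Run equal protein from untreated and washed extract side by side. If both smear, first try a glycerol gradient, then ultracentrifuge the fractions to pellet large complexes and load the resuspended pellets.

Expect distinct complexes from this route where direct loading gives a smear. This is not a like-for-like comparison, because pelleting or selecting fractions could be responsible rather than the gradient itself. Whether it rescues a failed wash is uncertain.

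The following gradient enriches scarce complexes and is a starting point for smeared extracts. Layer 3 ml of extract over 9 ml of equal 33%, 40%, 60% and 70% (w/v) glycerol steps containing detergent. Spin at 40,000 rpm in a suitably rated swinging-bucket rotor for 46 hours 25 minutes at 8 °C, and collect 0.5 ml fractions.

## How far this holds

Smearing occurs in vesicle extracts from Porphyromonas gingivalis mutants of the W50 and ATCC 33277 backgrounds, and washing is known to help in the latter. The gradient settings are for an SW40 Ti rotor. Direct loading remains reasonable for extracts that already resolve well and for Western blots of whole-cell lysates.

For other species, run equal protein on one gel: untreated, diluted to 0.5% DDM without filtering, and washed. Skip filtration if either unfiltered lane is sharp, and keep it if only the washed lane is sharp and retains your target.

By default, wash vesicle extracts once in 0.5% DDM on a 100 kDa ultrafilter before adding dye.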